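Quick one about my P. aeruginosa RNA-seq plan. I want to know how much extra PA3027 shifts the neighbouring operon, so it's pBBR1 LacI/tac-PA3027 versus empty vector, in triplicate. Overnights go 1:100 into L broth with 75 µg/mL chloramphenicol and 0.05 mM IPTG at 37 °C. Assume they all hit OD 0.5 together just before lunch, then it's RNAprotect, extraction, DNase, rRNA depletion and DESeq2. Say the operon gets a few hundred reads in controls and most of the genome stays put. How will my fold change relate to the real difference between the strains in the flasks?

Your fold change should be a good estimate of the real difference in the operon's transcript abundance between the two strains at harvest. If there is four times as much in the PA3027 flasks, expect a log2 fold change near 2, give or take replicate scatter.

DESeq2 scales libraries on the assumption that the typical gene is unchanged, which holds when most of the genome stays put. A few hundred control reads also give you a solid denominator, with counting noise of roughly 5–7% per sample. With reasonably consistent triplicates, a twofold change should be clear, although very strong repression would be measured less precisely because few reads would remain. RNAprotect stabilises the transcripts at harvest, and gene-specific biases in extraction, depletion and library preparation largely cancel when you compare the same gene across samples.

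Overproducing a regulator can slow growth and shift expression indirectly, but a burden large enough to matter would make those cultures lag behind the controls. Yours start from the same dilution and reach OD 0.5 together, without the broad expression changes that slow growth brings, so that isn't a concern here. Both strains also share the vector backbone, chloramphenicol and IPTG.

Go ahead as planned, and report each operon gene's log2 fold change with its confidence interval as the effect of extra PA3027 at this induction level.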